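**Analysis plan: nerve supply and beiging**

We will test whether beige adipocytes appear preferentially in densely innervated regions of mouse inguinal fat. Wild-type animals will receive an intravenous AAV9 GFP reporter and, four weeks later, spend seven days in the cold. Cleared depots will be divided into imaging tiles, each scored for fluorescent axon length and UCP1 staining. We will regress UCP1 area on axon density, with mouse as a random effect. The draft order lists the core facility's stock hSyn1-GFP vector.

Axon density here depends on hSyn1 delivered systemically, which in inguinal fat can miss both tyrosine hydroxylase (TH) and CGRP fibres, although most local nerves express synapsin. Anti-GFP staining does not restore them, so the regression would use a sparse, biased predictor. We will order AAV9-EF1α-GFP instead, which labels both classes with less non-neuronal background than CAG, and identify axons by counterstaining. Because evidence is thin and laboratories report mixed results, we will first check what fraction of TH-stained and CGRP-stained axons carries GFP in our own mice.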